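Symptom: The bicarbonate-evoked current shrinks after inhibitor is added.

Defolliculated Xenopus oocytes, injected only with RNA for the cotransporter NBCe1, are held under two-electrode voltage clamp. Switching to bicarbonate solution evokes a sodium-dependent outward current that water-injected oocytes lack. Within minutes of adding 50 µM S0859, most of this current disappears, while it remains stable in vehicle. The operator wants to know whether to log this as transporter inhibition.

S0859 at 50 µM can shut down GABA-A responses as well as bicarbonate cotransport, so its effects are ambiguous whenever a signal depends on those receptors. These oocytes were given only NBCe1 and have no GABA-A signalling to lose. The ordinary interpretation therefore holds.

Subtract the bicarbonate-free current at the same voltage, calculate inhibition as 1 − I_drug/I_baseline, and compare it with the vehicle time course. Check that the leak stayed steady, then log the result as inhibition of NBCe1 current. No additional receptor experiments are needed.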